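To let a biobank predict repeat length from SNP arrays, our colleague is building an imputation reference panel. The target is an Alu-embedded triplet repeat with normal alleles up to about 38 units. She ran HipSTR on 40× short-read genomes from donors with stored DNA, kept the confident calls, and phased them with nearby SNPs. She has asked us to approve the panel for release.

The panel needs new repeat counts first. Even when longer alleles fit within a read, HipSTR can miscall most carriers at such a locus, often reporting only the short allele. Imputation would then understate lengths on long-allele haplotypes, and confidence filters would not prevent it. Keep the short-read SNP haplotypes, but size every panel donor by deep long-read sequencing of amplicons primed in unique flanks. Use one basecalling model throughout. Because depth does not remove nanopore counting bias, check a subset by capillary fragment analysis before releasing the counts as a reference.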